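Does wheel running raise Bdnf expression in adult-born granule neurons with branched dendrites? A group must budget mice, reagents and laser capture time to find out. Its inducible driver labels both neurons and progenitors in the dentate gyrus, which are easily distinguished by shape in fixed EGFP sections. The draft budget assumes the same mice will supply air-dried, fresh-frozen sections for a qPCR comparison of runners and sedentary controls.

**1. Which budget item determines whether the comparison is possible?**

The reporter does. Soluble EGFP vanishes as unfixed sections thaw and dry, leaving no way to select branched cells. Budget for ChR2-YFP or eNpHR3.0-YFP, labeling about 10% of cells. These direct multipass transmembrane fusions keep dendrites visible through dehydration. Were somata sufficient, the group should first pilot EGFP with fresh embedding and sections kept frozen until rapid dehydration.

**2. What work should be costed for each mouse?**

Air-dry 10–12 µm sections for five minutes, dip them in 75%, 95% and 100% ethanol for 30 seconds each, and clear in xylene for one minute. Promptly capture 100–300 somata at about 40×, lysing batches within about an hour and pooling them on one column. Expect under a nanogram of RNA, so include low-input amplification.

**3. What makes a Bdnf difference believable?**

Retention evidence is qualitative, so fund a complete unfixed pilot. Confirm neuronal markers and roughly tenfold reporter enrichment over unlabeled neighbors. Give both groups the same fusion, because functional channels or pumps might alter transcription.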